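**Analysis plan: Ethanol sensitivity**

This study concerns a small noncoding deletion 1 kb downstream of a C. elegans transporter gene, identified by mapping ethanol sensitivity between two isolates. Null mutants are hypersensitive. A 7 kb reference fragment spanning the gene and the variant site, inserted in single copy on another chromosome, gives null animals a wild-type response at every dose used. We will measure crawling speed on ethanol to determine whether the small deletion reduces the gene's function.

**Construct choice.** We will use the 7 kb fragment. Long, overlapping clones are warranted when a variant outside a gene, or incomplete rescue, leaves open the possibility of distant essential elements that mapping cannot detect. Here the fragment restores the full response in single copy, away from its native surroundings. It therefore contains enough regulatory DNA for this assay, and no wider span is planned.

**Comparison.** We will introduce the deletion into that fragment and insert it at the same site in the same null background. Three independent lines of each version will be assayed on at least three days, with genotype concealed from the scorer. Wild-type animals and null animals carrying only the insertion marker will run alongside them.

**Analysis.** The outcome is mean speed on ethanol divided by untreated speed, calculated per plate. We will estimate the difference between constructs with a 95% confidence interval, accounting for line and day. Lower relative speed with the deletion construct will support reduced function. Conclusions will apply to ethanol sensitivity only.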